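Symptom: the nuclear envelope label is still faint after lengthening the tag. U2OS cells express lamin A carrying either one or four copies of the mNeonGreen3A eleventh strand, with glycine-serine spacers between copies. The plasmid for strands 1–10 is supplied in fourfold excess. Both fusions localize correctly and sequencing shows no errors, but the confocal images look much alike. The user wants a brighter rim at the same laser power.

Likely cause: Native mNeonGreen3A strands work well alone but repeat poorly, even with spacers and excess partner. Structure prediction suggests that their hydrophobic residues cluster, leaving strands unavailable for complementation. This mechanism is unproven, so judge the repair by measurement.

Remedy:

1. Shorten every repeat to positions 1–13. The discarded aspartate and two methionines contribute little to the fold, and the methionines join the predicted cluster. Leave the spacers alone.
2. Make versions ending in one or two added aspartates, which may make neighbors repel. Try each with and without tyrosine replacing phenylalanine 12.
3. Compare these as four-copy arrays beside the native array, since a bright single tag can still repeat badly. Fuse them to a folded protein such as histone H2B.
4. Express a reference fluorophore from the tag's transcript and a separate marker with strands 1–10, keeping total DNA constant. Rank by median split-to-reference ratio in marker-positive cells.

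Expect a good four-copy array to give a little over twice its single tag's signal. Check the spectrum and inspect highly expressing cells for aggregates before returning to lamin A.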